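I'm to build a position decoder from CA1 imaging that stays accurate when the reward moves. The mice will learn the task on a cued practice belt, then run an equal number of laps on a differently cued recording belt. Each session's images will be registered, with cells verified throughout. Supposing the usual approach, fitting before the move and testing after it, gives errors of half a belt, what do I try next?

Losing track of cells is the obvious fear, but their identities will be verified across the move. What bothers me more is that I'm treating equally practised settings as interchangeable when one follows the other. A learner brings its earlier experience into the later setting, and rehearsal needn't remove that influence.

My recording belt is a second environment. If its fields travel with the reward, the decoder will faithfully report distance from the goal, and be half a belt out after a half-belt move. I could waste weeks blaming the algorithm.

Goal referencing can dominate CA1 on a second belt even after matched training. That rests on few animals and isn't seen in every lab, so I'll check ours. First I'll correlate population vectors across the move, aligned once by belt position and once by reward. Then, in fresh mice with belt order counterbalanced, I'll record 100 laps either side of a move on the first belt before they meet another, repeating on the second at first exposure and at matched laps. Controls will repeat the tests on their first belt. If only the switched mice develop a lasting bias, I'll collect the decoder's data on first belts, but since only a minority of fields may stay put even there, I'll fit it to space-referenced cells and check its accuracy on a reward move that wasn't used to select them.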